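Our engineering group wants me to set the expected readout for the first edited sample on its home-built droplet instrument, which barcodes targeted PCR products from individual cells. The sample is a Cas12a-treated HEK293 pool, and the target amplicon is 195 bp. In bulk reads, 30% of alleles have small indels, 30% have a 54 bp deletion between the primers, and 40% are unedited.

What catches my eye is that 195 minus 54 leaves just 141 bp. Products under roughly 170 bp are suspect, because droplet genotyping can under-report deletions exceeding about 40 bp despite intact primer sites. I should not assume that the smaller product wins. Subtracting the long-deletion alleles from total editing gives 60% − 30% = 30%, and that is the readout I will plan around. These cutoffs are tentative and untested on our instrument. To validate the amplicon, I will split one sample between bulk and droplets and check whether the deletion's frequency agrees.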